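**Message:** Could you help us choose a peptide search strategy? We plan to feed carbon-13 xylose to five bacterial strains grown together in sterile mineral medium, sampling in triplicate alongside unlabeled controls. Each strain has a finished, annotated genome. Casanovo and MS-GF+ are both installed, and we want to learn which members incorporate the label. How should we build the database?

**Reply:** Any search makes candidates compete for a spectrum's one assignment, and extra contenders can crowd out the correct answer. That becomes serious when de novo predictions supply the database. Wrong same-mass variants, tailored to the very spectra being searched, can beat true peptides, which is why such predictions need filtering above 0.99 beforehand.

Your finished genomes remove the need for predictions. They cover every member, and their sequences were determined independently of your spectra, so they bring no crowd of tailored errors. Combine all five proteomes with the usual contaminants and decoys, search in MS-GF+ at a 1% false discovery rate, and quantify incorporation with MetaProSIP. There is no score prefilter to apply.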